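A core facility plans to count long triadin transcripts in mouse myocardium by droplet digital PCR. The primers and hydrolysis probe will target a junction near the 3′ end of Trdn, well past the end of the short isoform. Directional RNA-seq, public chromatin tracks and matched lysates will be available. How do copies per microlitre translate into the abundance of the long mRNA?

Start with what makes a droplet positive. Any cDNA carrying the target will do so, wherever its transcript began. The concentration is therefore a sum over all RNAs containing that junction.

In mouse heart, the long mRNA is not the only one. A sense RNA with no open reading frame starts beside the internal promoter of the antisense lncRNA Trdn-as and splices onto the remaining 3′ exons. Calling their cDNA concentrations L and I gives:

distal count = L + I.

One measurement cannot fix two unknowns. Both RNAs have the same strand and yield the same amplicon, so a probe, product sequencing or strand-specific reverse transcription leaves the sum intact. Their proportions are not established, so there is no correction factor, and L need not be zero.

To remove I, the assay must require an exon before the promoter. To remove the short isoform, it must also require a later exon that this isoform lacks. The procedure follows from those two conditions.

1. Map the short isoform's terminal exon, and place the antisense promoter using open chromatin, H3K4me3 and H3K27ac.
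2. Examine the sense reads beside it. An exon that splices forward into Trdn but receives nothing from earlier exons marks the internal RNA, and makes the later exons shared.
3. Run a western blot to learn which protein isoforms are present.
4. If the exons are shared, try a pair meeting both conditions. Moving both primers upstream is not automatically safe, since polymerase pauses around exons 8–9 and an assay there might count RNAs that end early.
5. Validate the pair, because exclusion by design does not prove performance in droplets. It should distinguish a sample making long protein from one with internal RNA but no long protein.

The facility should label the distal count as combined signal, and estimate L only from a bridging assay that passes this test.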